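An electrophysiologist might reasonably assume that once an electrode has sealed onto a cultured neuron, the culture is at rest. In fact, the approach itself pushes on the membrane and launches a calcium wave, making some surrounding neurons unusually easy to fire for minutes.

It seems equally harmless to separate cells by pipetting in fresh medium. But BeHAPe cells, an engineered line that is probably fragile through an unintended mutation, form surface bulges that obstruct recording. In each case, a step regarded as mere setup acts as a treatment.

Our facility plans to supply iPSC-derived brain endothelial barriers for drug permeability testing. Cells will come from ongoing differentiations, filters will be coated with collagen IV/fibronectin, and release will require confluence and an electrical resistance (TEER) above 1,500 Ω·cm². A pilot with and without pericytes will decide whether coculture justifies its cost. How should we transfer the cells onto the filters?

The transfer is also a physical upset shortly before a test of function.

- **The provocation** is electrode contact, pipetting or, here, detachment and reseeding.
- **The response** is extra firing, bulging or, here, poor attachment and spreading.
- **The false impression** is of excitable neurons, unusable cells or, here, endothelium that depends on pericytes.

The size of the error is specific to this system. Unprotected monolayers can lose half their TEER and still pass both release criteria. Pericytes recover that half, so the facility could pay indefinitely to mend avoidable damage.

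Neurons need time and BeHAPe cells need gentleness, whereas this endothelium benefits from ROCK inhibition, whether or not it has been frozen. Detach it with Accutase for 15–20 minutes and seed one pool in endothelial medium with 10 µM Y-27632. After 24 hours, replace the medium above and below the filter without the drug. Only then place the coculture inserts over pericytes, and judge their value from a week of daily readings.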